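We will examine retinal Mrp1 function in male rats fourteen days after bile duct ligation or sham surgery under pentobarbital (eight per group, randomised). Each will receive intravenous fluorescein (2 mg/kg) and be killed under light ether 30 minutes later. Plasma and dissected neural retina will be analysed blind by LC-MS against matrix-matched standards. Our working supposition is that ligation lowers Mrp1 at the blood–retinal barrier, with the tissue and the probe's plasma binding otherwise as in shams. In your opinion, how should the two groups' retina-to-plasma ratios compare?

I begin with the direction of transport. Mrp1 helps move organic anions such as fluorescein out of the retina, so having less of it should leave more probe in the tissue for a given plasma concentration.

Could ligation simply make the barrier leaky? That would also raise the ratio, and even a moderate leak could matter for a poorly permeant probe. But your supposition holds the tissue otherwise unchanged, and leakage would not reverse the prediction. It bears on attributing a real result to Mrp1, for which a passive marker such as labelled sucrose would be a useful check.

I also consider that cholestasis may slow fluorescein clearance and alter its glucuronidation. Dividing by plasma concentration largely corrects for greater exposure, leaving a probably small timing effect at 30 minutes. LC-MS with chromatographic separation distinguishes the parent from its glucuronide and avoids optical interference from bilirubin. Displacement from albumin could matter in jaundiced rats, but you have specified equal binding.

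I therefore expect a higher retina-to-plasma ratio in the ligated rats than in the shams. The rise will probably be proportionally smaller than the loss of Mrp1 alone would suggest, because other transporters also clear fluorescein and residual blood contributes to both groups' retinal values.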